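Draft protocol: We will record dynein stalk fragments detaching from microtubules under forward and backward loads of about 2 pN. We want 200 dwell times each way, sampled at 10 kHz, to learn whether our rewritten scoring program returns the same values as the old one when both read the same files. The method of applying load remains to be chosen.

Comments: Jumping the trap is the obvious choice, although a bond loaded suddenly may break differently from one loaded gently. This fragment acquires faster forward release under jumps, perhaps from the spike, and slow ramps would be needed before calling the protein asymmetric. Your conclusion, however, concerns two programs reading identical traces. A shortened attachment is equally short for both, so they should still agree on it.

1. Drive the trap with a square wave giving 2 pN plateaus.
2. Record 200 releases in each direction.
3. Score the files with both programs, using identical settings.
4. Compare dwell times event by event.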